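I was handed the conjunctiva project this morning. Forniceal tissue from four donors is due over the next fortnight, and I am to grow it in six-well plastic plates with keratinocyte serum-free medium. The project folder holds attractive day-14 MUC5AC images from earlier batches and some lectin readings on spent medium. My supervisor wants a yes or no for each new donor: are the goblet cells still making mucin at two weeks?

What would those images look like if synthesis had stopped days earlier? They might look much the same. Goblet cells arrive loaded, and leftover mucin could supply both staining and secretion after the transcript has gone. In this medium on plastic I should expect production to fail, so I need each donor's starting point.

That makes arrival day the one I cannot miss. I will isolate some epithelium with dispase and freeze RNA and protein. Sister wells get harvested on days 7 and 14, with the explants removed so that original tissue cannot contribute.

Transcript comes first. I will run MUC5AC RT-qPCR against CYC1, ATP5B, RPL13A and TOP1, checking their stability. My ΔCq is MUC5AC Cq minus their mean Cq. Provided efficiencies approach 100%, retained expression is 2^−(ΔCq cultured − ΔCq fresh). A blank counts only if the references and the fresh target amplify.

Next I need stored and released mucin, so I will run UEA-1 enzyme-linked lectin assays on lysate and supernatant, with matched collection times, per total cell protein. Their ratio won't help, since both could be falling. UEA-1 also binds other glycoproteins.

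For MUC5AC itself, I will blot reduced lysates from 3–8% Tris-acetate gels and quantify the smear from about 500 kDa upward per microgram. Bands at 100–200 kDa can linger, as can MUC2 and MUC6, so those won't reassure me.

As support, I will count round and elongated MUC5AC-positive cells separately and add CK13 and MUC1. Elongated cells bearing these might be losing goblet identity, though that is unproven.

A yes requires quantifiable mRNA, a clear smear, and all four measures holding from day 7 to 14, with day 0 showing any early collapse. Staining without transcript gets a no. The evidence is thin and no cutoffs are validated, so sister-well scatter will set my tolerances and pilot donors my minimums. A no won't distinguish shutdown from overgrowth by other cells.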